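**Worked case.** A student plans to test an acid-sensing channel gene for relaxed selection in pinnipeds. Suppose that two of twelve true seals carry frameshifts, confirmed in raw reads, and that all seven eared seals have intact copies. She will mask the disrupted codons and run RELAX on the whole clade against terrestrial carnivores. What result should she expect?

Assembly error is the usual worry with frameshifts, but the raw reads dispose of it. The difficulty lies in fitting one value to groups with different histories, since a responding group can be outweighed by its companions. In the kidneys of mice with Fabry disease, for example, totalling a stored lipid understates the clearance of some forms, because others hardly respond to treatment.

Here the true seals may be the responding fraction, and the eared seals may hide them. She cannot count on K falling below 1. If selection has strengthened in eared seals, RELAX can even report significant intensification for the clade while true seals are significantly relaxed.

She must test the families separately before accepting intensification or rejecting relaxation. Each should be run with its internal branches against the same specified reference, with the other unlabelled and the p-values corrected for multiple tests. She should then compare the estimates with the positions of the frameshifts on the tree, and report conflicting directions family by family.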